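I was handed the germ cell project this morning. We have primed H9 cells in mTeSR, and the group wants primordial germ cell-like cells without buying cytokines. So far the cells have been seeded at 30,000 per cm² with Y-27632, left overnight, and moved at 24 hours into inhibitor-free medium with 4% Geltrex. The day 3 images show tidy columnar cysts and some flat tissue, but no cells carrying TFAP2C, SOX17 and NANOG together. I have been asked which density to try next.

Fate in these cultures depends on how soon the matrix goes on after seeding. Geltrex added at 24 hours gives epiblast-like or amniotic tissue without germ cells, which fits our images, so a density series is unlikely to help me. Added at about 2 hours, it gives amnion-like cells that induce germ cell fate in their neighbours. Why the timing matters is unresolved.

I therefore need to separate adding matrix from removing the ROCK inhibitor. I will coat with 1% Geltrex for an hour at 37°C and seed at 09:00, keeping our density and using 10 µM Y-27632. At 11:00 I will gently switch to mTeSR with 4% Geltrex, mixed cold, still containing 10 µM Y-27632. The inhibitor comes out at 09:00 tomorrow, and every daily feed gets fresh Geltrex.

On day 3 I will divide triple-positive cells by all cells, hoping for a few percent within irregular cysts. Since 2 hours is not a proven optimum and our lot is untested, I will run 12-hour and 24-hour wells alongside.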